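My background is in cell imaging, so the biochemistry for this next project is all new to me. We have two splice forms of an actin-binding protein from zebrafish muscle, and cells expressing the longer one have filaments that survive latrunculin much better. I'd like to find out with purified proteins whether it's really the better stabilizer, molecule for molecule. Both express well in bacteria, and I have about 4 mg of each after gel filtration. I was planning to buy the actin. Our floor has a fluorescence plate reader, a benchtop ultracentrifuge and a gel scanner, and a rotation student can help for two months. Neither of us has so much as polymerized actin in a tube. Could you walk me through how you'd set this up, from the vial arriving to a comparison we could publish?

I'd measure how much each isoform slows filament disassembly after dilution, then measure binding by pelleting under matching conditions. Together, these distinguish tighter binding from better stabilization per bound molecule.

Buy about 10 mg of rabbit skeletal muscle actin and 1 mg of pyrene actin, which brightens on polymerization. Reconstitute as directed and dilute to 1 mg/ml (24 µM) in G-buffer (5 mM Tris pH 8, 0.2 mM CaCl2, 0.2 mM ATP, 0.5 mM DTT). Leave on ice overnight, spin at 100,000 g for an hour at 4 °C, and use the supernatant within a week, remeasuring its concentration. To polymerize, add KCl to 50 mM, MgCl2 and EGTA to 1 mM each, and imidazole pH 7 to 10 mM, then wait an hour at room temperature. Dialyse both isoforms into this F-buffer, prespin them and measure their concentrations.

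Learn pelleting first. After 30 minutes at 100,000 g, about 90% of actin alone should pellet. Then incubate 2 µM filaments with 0 to 20 µM isoform for 30 minutes, spin, and quantify supernatants and pellets on Coomassie gels, including controls without actin. A quadratic binding fit gives apparent affinity and stoichiometry.

For disassembly, preincubate 2 µM filaments (10% pyrene) with each isoform, then dilute to 0.1 µM in black plates, reading immediately at 365 nm excitation and 407 nm emission for 30 minutes. Keep the isoform at the same concentration in the diluting F-buffer so it stays bound, and use cut tips, since shearing speeds disassembly. Include actin-alone and phalloidin-stabilized controls. If the signal is weak, use 30 to 50% pyrene, or add 10 to 20 µM latrunculin A to undiluted filaments.

Even a quadratic fit at 2 µM may mispredict occupancy (molecules bound per actin) at 0.1 µM, possibly for just one isoform. Filaments that dilute fall apart during a spin, so use the undiluted latrunculin version for the per-molecule comparison. Measure each isoform's starting occupancy by pelleting the same pyrene mixtures, without latrunculin, at the assay temperature.

Plot initial rates against both concentration and measured occupancy. Curves that converge against occupancy mean binding explains the difference, while protection at very low occupancy suggests end capping. Allow two weeks for practice, then run three independent side-by-side repeats, ideally including a second prep of each isoform.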